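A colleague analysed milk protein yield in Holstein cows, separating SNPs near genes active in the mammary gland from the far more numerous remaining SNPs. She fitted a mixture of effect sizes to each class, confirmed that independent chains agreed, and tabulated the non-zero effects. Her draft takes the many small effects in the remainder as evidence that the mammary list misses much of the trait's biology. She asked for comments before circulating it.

A tiny effect can be fitted almost equally well at its causal SNP or at a correlated neighbour. Because the remainder supplies so many neighbours, models such as BayesRC can put effects there even when the list misses nothing. With several thousand causal variants, this leakage may amount to a few hundred effects or a few thousand. Her chains could all agree while leaking equally.

The draft therefore needs a calibration. She should simulate protein yield on these same cows, keeping their heritability and her SNP classes, and draw every causal variant from the mammary list. She should then relocate growing shares to the remainder, refit replicates of each scenario, and compare counts by class and effect size with her real table. Every scenario that reproduces it belongs in the paper.

If the mammary-only scenario is among them, the counts cannot support her claim, although the list could still be incomplete. If that scenario leaks little and a match requires outside causes, her interpretation gains support. Until then, she should neither trust nor dismiss the small effects.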